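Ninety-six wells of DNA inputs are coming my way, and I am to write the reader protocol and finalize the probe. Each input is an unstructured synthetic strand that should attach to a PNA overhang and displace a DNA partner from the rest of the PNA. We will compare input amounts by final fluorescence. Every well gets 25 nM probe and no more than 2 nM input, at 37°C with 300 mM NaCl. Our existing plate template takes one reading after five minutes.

Most people would first try a six-base toehold with the existing template, reasoning that PNA grips harder than DNA and must be at least as quick. I would then be reading an early point on each curve and calling it final. Tight binding also holds the outgoing strand in place, which is probably one reason these reactions fall tenfold or more below the all-DNA rate of 10⁶ M⁻¹s⁻¹.

My biggest design gain is a ten-base toehold, since speed is still increasing well past six. Even that only brings k toward 10⁵ M⁻¹s⁻¹.

What does that mean for the plate? Reaching 90% takes 2.3/(kR), and my probe concentration R is 25 nM. That is about 15 minutes if I am lucky and 51 minutes if k is 3 × 10⁴ M⁻¹s⁻¹. Five minutes fails either way.

Evidence across sequences is thin, so I will first follow one pure input at 30-second intervals for two hours, beside a fully converted control. I will fit an exponential and schedule the plate reading at about 4.6/k_obs, which corresponds to 99% completion.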